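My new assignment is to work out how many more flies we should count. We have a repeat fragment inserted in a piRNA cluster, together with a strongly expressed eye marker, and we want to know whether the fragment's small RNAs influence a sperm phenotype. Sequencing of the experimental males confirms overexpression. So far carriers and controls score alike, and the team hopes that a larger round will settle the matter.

Counting more of these flies would only sharpen an answer I cannot interpret. With an active marker promoter sitting in heterochromatin, the insert could produce RNAs that appear in our libraries without doing their job. That explanation is untested, and masking is known from just one construct in one cluster, but I would rather spend the next few generations removing the marker.

First I will look for loxP sites on the map. If they bracket the marker, I will bring in Cre, keep chromosomes that have lost the eye signal, and cross Cre back out. Otherwise we need an edited or rebuilt allele. After PCR confirms marker loss and insert retention, I will phenotype and sequence the parental, marked and unmarked versions in a common background, giving the unmarked one the final say.

Separately, I will push up the RNAs from the endogenous repeat. Knocking out Kipferl might do it, but an ovarian increase proves nothing about males. I need replicated testis small RNA libraries from our own genotype before crediting it, and other repeats will change too. If a phenotype emerges only upon excision and this second route agrees, the marker was probably hiding it.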